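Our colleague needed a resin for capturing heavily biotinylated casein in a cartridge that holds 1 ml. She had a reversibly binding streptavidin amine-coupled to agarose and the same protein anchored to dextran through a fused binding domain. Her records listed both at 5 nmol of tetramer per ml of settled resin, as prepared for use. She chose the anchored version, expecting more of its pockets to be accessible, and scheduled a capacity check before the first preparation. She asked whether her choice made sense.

Her choice is sound. A fixed bed captures an amount set by ligand density multiplied by targets bound per ligand. An oriented fusion can lose that contest when it fills the beads at a much lower molar density than chemical coupling reaches. Against agarose with three times as much ligand, better access would not make up the difference.

Here both resins carry 5 nmol/ml. The figures count assembled tetramers and describe the resins as they will be used, so neither the fusion's extra mass nor partial saturation hides a deficit. With density equal, performance per molecule decides.

Taking two usable pockets per tetramer and provisional efficiencies of 0.75 and 0.5, she can expect about 7.5 nmol of target per ml on the anchored resin and 5 on the agarose. She should pack the anchored resin as intended.

Because those efficiencies are not established for casein, her scheduled check is worthwhile. She should apply excess protein for 30 minutes, subtract flow-through and washes from the input, and measure the eluate. Routine loads can then be about 80% of the measured capacity.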